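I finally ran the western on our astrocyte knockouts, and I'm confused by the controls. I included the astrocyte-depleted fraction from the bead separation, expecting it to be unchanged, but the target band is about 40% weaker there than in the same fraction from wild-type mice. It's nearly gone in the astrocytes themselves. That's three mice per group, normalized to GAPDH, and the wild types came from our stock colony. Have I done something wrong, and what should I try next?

You probably haven't done anything wrong, and the knockout looks efficient. My best bet is that your depleted fraction still contains astrocytes. Bead separations leave plenty behind, along with torn-off processes, and these contribute target protein in wild types but not in knockouts. I'd work through the possibilities in this order.

1. Check for astrocyte carryover first, using the lysates you have. Blot input, enriched and depleted fractions for ALDH1L1 or GLAST alongside your target. Carryover is convincing if substantial marker remains and the target is much more abundant in astrocytes. A second column pass, a lighter load and better debris removal should then shrink the difference.

2. Cre may be deleting in other cells. This becomes my first choice if you use a constitutive GFAP-Cre or Aldh1l1-Cre, which can act in progenitors of neurons and oligodendrocytes. Germline deletion of one allele would also fit a 40% drop. Run a deletion-specific PCR on ear or tail DNA, where a strong band suggests germline deletion. To find neural leak, stain reporter sections for NeuN and SOX10. Passing Cre through the other parent often avoids germline deletion, while progenitor activity calls for Aldh1l1-CreERT2 induced in adults.

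3. Your controls may have a different baseline. Stock mice can differ in background or age, and the floxed allele itself may lower expression. Compare them with Cre-negative flox/flox littermates. If those are also low, the drop is independent of Cre. Use these littermates as your controls from now on.

4. The measurement may be exaggerating the difference. With three mice per group, 40% can be noise, and GAPDH saturates easily. Rerun with total protein normalization and a dilution series, and plot each mouse separately.

Do the marker blot and deletion PCR before breeding anything. If they leave it unresolved, stain sections for the target, or use an in situ probe against the deleted exon, with cell markers. That tests specificity without relying on the separation.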